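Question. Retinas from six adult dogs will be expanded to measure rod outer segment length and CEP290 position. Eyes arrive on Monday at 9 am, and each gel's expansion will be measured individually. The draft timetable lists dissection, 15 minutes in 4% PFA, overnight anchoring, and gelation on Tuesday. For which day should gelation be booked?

Model answer. Gel-to-gel variation is no obstacle, since each gel supplies its own scale factor.

The timetable, however, allows only minutes to stabilize a fragile structure whose dimensions are the result. Weakly secured membranes can rupture or swell irregularly on enlargement, which no scale factor corrects. Here the cilia would look normal, but the outer segments would be severely damaged, probably through inadequate stabilization of their stacks, making the lengths unreliable.

Gelation belongs on Wednesday. Dog eyecups need the longer schedule of 4% PFA for 3 hours and 2% PFA for 24 hours, which preserves outer segments better than the 15-minute mouse protocol. Expansion and CEP290 localization are not detectably changed, so the same tissue serves both measurements. Start fixation at 10 am on Monday and change to 2% at 1 pm. At 1 pm on Tuesday, cut punches and separate the neural retina, then anchor overnight at 37°C for gelation the following morning.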